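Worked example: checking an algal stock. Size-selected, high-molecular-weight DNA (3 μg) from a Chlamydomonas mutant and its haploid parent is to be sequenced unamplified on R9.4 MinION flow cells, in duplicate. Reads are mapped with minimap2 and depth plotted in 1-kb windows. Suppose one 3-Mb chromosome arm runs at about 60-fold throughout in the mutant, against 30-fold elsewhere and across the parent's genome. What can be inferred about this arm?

Depth in an unamplified library is approximately proportional to the number of copies of each sequence in the input DNA. The haploid parent sets one copy at about 30-fold, and the mutant arm stands at twice the level of the rest of its genome. The question is whether anything besides copy number could produce that step.

One possibility is that reads from repeats are misplaced and pile up on the arm. This can distort individual 1-kb windows, particularly around transposons, centromeres and chromosome ends. Here, however, it would require about 90 Mb of extra sequence to be misassigned evenly across 3 Mb, in the mutant alone. Long reads usually extend into unique flanking sequence, and the parent, with essentially the same repeats and the same mapping, is flat. Mismapping is therefore not a credible explanation.

Bias in extraction, size selection or sequencing is similarly inadequate. There is no PCR to skew representation of this GC-rich genome, and any remaining compositional bias should affect both strains. Replication in dividing cells could produce gradients in depth, but hardly a uniform twofold plateau confined to one arm.

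The arm is therefore duplicated in the mutant, with two copies for each copy of the remaining genome on a haploid background. The full doubling suggests that most or all cells carry it, since one extra copy in half the cells would give about 45-fold. Because the other arm remains at 30-fold, this is a large segmental duplication rather than a gain of the whole chromosome. Depth alone does not show whether the extra copy is adjacent, translocated or separately maintained, or whether it causes the mutant phenotype. Long reads spanning the boundary where depth changes are the best place to look for its arrangement.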